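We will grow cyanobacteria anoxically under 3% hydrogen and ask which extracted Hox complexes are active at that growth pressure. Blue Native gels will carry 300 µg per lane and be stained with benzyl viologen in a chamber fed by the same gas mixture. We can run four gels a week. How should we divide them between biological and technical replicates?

Before allocating gels, I checked the reliance on one low substrate level. Such a test silences forms with higher requirements, and replication only repeats the omission. Chamber gas can hide a major Hox complex, so a complete inventory needs pure hydrogen.

That is an error only if the aim is everything capable of activity. These authors ask what works at 3%, the pressure their cells experience, so a form that stays silent there is part of the answer. Chamber staining is appropriate. Spend the four gels on four independent cultures, each beside a deletion control, with load, dye and staining time held constant, and report how consistently each band appears.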